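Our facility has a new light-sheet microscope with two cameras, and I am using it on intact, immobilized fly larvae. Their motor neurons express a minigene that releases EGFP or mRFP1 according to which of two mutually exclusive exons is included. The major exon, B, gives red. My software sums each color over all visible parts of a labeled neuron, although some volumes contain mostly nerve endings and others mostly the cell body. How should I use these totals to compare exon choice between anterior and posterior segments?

A neuron can hold different ratios of soluble reporter proteins in different places, with terminals leaning further toward the major exon than the soma does. On any microscope, your totals would then depend on how much of each region was captured.

Have the software make separate soma and terminal masks, and compare segments only within a mask type. Then image larvae carrying the opposite color assignment, leaving laser powers and both cameras unchanged.

For each segment and mask type, call red/green from B-red animals R1, and green/red from B-green animals R2. Detection bias multiplies one and divides the other, so sqrt(R1 × R2) recovers the molar B:A reporter ratio. Check that the bias itself, sqrt(R1/R2), stays similar along the body.

Finally, work out log2[(terminal B/A)/(soma B/A)] per animal wherever both regions are visible. A shared sign across constructs points to the exon, and opposing signs point to color. Recheck with other background estimates and sparser labeling. The pattern is known for just one gene, so allow for a shift in either direction, or none.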